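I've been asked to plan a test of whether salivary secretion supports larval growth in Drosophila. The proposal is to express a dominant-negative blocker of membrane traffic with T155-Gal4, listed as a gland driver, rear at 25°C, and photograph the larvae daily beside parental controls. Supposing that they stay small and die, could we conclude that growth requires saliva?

All the anatomy in that conclusion comes from one label. Such labels record where somebody looked, and anything else they capture gets attributed to the named cells. I remember that collecting everything positive for an astrocyte surface marker puts neuronal and vascular RNA into the supposed astrocyte profile.

Nearly every cell needs membrane traffic, so damage anywhere T155 is active would look like a need for saliva. With UAS-hid, T155 gives no surviving larvae, nor do AB1, C147 or 34B, probably because they reach vital tissues. Yet glandless larvae can pupariate on soft food. I'd suspect the same problem with our blocker, and couldn't draw the conclusion.

I'll propose GawB-derived hsp70-Gal4, which is active in larval glands with no heat shock. We'll rear at 25°C, stay below 30°C throughout, and supply fresh, moist yeast paste. First I'll cross it to UAS-hid with nuclear GFP, which should give larvae that lack glands and still pupariate. Only then will I use it to drive the blocker.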